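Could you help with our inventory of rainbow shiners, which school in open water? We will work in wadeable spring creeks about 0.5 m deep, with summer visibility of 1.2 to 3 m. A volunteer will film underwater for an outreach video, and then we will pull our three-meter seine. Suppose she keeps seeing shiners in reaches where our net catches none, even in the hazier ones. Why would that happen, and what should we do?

That pattern is known for redspot chub, southern redbelly dace and smallmouth bass in mostly clear, spring-influenced streams. Snorkeling typically detects them two to three times as often as a small seine. Haze lowers detection by both methods, so it doesn't automatically favor netting. Snorkeling may lead down to about 1 m visibility, on thin evidence.

The reason for the gap is unsettled. Mobile fish may dodge the net while remaining visible, the net may be too small, or fish may hide after a swimmer passes. For your shiners, a gap that large is a risk to check.

1. Measure horizontal visibility with a Secchi disk.
2. Where it exceeds 1 m, snorkel 100–200 m upstream in daylight, at about 2 m per minute.
3. Use both methods twice at 10–15 likely occupied reaches, including several with 1–1.5 m visibility.
4. Alternate which method goes first, and confirm some identifications by capture.

If snorkeling wins only in clearer water, raise your cutoff. Keep the seine if it wins or finds shiners the swimmer misses.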